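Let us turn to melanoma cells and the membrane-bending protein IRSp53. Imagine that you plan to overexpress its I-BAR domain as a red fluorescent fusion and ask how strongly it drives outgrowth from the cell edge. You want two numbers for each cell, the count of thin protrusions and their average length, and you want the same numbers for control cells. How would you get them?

The customary answer is to fix both groups and apply one stain. That assumes the new protrusions survive and stain as well as the ordinary ones. With another protein, M6a, the staining assumption fails: DiI-C18 labels the induced tubules only in part. For our I-BAR domain, that is a reason to test coverage before trusting a dye.

Start by tracing the red fusion itself. Give the controls a red membrane marker that drives no outgrowth, at comparable levels at the cell surface. If you want a common stain, NBD-C6-sphingomyelin is worth trying, since it reaches the ends of M6a tubules.

Now pick five to ten living cells from each group and image them so that the finest protrusions show. Fix, stain, revisit them and trace each colour separately. Does the dye miss red protrusions or tips? Then discard it. Next compare live red with fixed red, because fixation removes or shortens protrusions in some cells. If number or length drops in either group beyond retracing error and normal motion, measure both melanoma groups alive. If not, work with fixed cells.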